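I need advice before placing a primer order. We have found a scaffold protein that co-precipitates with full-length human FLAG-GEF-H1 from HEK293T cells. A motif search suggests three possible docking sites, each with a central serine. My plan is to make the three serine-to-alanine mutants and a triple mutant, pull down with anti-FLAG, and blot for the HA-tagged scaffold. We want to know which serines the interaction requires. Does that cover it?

The standard scan treats a missing scaffold band as a missing contact, which can make a dispensable serine look required. In GEF-H1, S399A loses IKKε binding while raising inhibitory phosphorylation at distant S886, and adding S886A brings binding back. That evidence is largely qualitative, so check whether your mutants behave similarly.

Postpone the triple. After verifying isoform numbering, prepare eight constructs: wild type, S886A, your three singles, and each single combined with S886A. Any later triple needs its own S886A version too.

Process all eight in one experiment. Blot the eluates for FLAG, HA and phospho-S886, using S886A to confirm antibody specificity. Calculate HA/FLAG and phospho-S886/FLAG. Use wild type as the reference for singles and S886A for doubles, because lifting inhibition alone may increase binding.

A serine whose mutation raises phospho-S886, and whose double binds normally, probably acts through regulation, although neighbouring residues could still touch the scaffold. Partial rescue leaves a contact role open. Call a serine required only if binding fails on both backgrounds and the protein still folds. A second partner will show whether the defect is selective.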